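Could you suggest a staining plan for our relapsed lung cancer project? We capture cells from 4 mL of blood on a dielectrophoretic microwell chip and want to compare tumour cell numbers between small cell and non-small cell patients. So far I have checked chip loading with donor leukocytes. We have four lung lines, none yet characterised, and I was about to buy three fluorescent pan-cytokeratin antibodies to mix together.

Buy unlabelled antibodies instead. Where cytokeratin is scarce, even a broad mixture of direct conjugates may reveal only a tenth of the cells. A secondary layer puts several fluorescent antibodies on each primary.

Fix and permeabilise the captured cells, then work at room temperature in PBS with 1% BSA, 0.05% Tween 20 and Fc block.

1. Apply CK3-6H5, AE1 and AE3, starting at 5 µg/mL, for 30 minutes.
2. Wash three times.
3. Apply Alexa Fluor 488 anti-mouse IgG1 (10 µg/mL), CD45-PE clone 5B1 (about 1:11) and DAPI (0.5 µg/mL) for 20 minutes.
4. Wash three times and count nucleated, cytokeratin-positive, CD45-negative cells.

Clone 5B1 is IgG2a, so this secondary ignores it. Substituting an IgG1 clone or a general anti-mouse secondary would light up leukocytes in the cytokeratin channel.

Set thresholds with your faintest line, unspiked blood and a control lacking cytokeratin primaries. The evidence is limited to cultured cells, so measure your own recovery with replicate spikes. You may still miss a quarter to a half of dim cells, and dielectrophoresis holds small cells less firmly.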